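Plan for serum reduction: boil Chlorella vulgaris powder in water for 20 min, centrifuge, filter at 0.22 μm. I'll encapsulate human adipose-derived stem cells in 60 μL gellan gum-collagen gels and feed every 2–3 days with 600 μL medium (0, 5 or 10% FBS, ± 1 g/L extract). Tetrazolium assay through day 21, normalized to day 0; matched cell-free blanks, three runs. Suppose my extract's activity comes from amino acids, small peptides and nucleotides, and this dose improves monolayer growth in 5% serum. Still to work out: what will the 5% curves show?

I'll follow the active material from the powder. Amino acids, small peptides and nucleotides dissolve in hot water, stay in the supernatant and pass the filter. Any losses during boiling are already reflected in the monolayer result. Adding 600 μL of medium to a 60 μL gel dilutes them by only about 9% initially, and each feed replenishes them.

Could the gel keep them from the cells? It is mostly water, with pores much larger than these molecules. Taking a rough diffusion coefficient of 5 × 10⁻⁶ cm²/s and a path of 1–2 mm, I get equilibration in about half an hour to a few hours. Anionic gellan may bind some cationic peptides, but transport would have to slow by tens of times to rival the feeding interval. That is unlikely in salty medium, especially over three weeks.

Next I follow the signal. Tetrazolium enters the gel and is reduced to formazan by cellular metabolism, but reducing compounds in the extract could also make some. The matched cell-free blanks remove that contribution. Cells may also reduce more dye each when better fed, so I would describe the result as metabolic activity unless DNA confirms cell number.

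Finally, the formazan has to reach the reader. A soluble product partly remains in the gel, but the fraction should be similar across identical gels with equal incubation times. MTT would need thorough solubilization. Provided readings stay in the linear range, retention should not erase or reverse the difference.

I expect the 5% serum curve with extract to rise above the 5% curve without it. Both start at one, and the gap should develop over the first week or two, with growth possibly flattening towards day 21. The supplemented curve should move towards the 10% serum curve, although the monolayer result does not tell me whether it will reach it.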